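The antibody SMI-32 is meant to identify pyramidal neurons, the cortex's main output cells. In macaques it also stains some large, many-branched cells that are probably interneurons. A receptor belonging only to those cells can thus be recorded as present in a few pyramidal neurons.

In worms, the glt-3 promoter is used to switch genes on in the excretory cell. It operates in other embryonic tissues too, so correcting a defect with it need not show where the gene acts. In each case, a tool's name hides part of its range.

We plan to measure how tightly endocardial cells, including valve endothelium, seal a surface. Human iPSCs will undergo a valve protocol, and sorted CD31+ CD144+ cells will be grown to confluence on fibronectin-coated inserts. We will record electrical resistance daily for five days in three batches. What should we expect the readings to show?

Again, one selection rule stands in for identity, so the traits of anything else it admits will be misassigned.

| Tool | Intended cells | Also included | Misassigned trait |
|---|---|---|---|
| SMI-32 | Pyramidal neurons | Probable interneurons | Receptor expression |
| glt-3 promoter | Excretory cell | Other embryonic tissues | Rescue |
| CD31 and CD144 | Endocardium | Vascular endothelium | Barrier strength |

Expect the resistance of a mixed layer, which may shift with batch composition. Vascular cells are rich in the junction protein CLDN5, so endocardium might look tighter than it is, although that direction needs testing.

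**What to do**

- Sort live CD144+ singlets into LEPR+ CLDN5− endocardial cells and CLDN5+ vascular cells.
- Leave NPR3 out of the gate. It marks chamber endocardium, and requiring it removes valve endothelium.
- Use extracellular-epitope antibodies, with fluorescence-minus-one boundaries and a vascular positive control.
- Check separation on your own line by qPCR for endocardial TMEM108 and vascular A2M.
- Measure the fractions on separate inserts, reporting the LEPR+ CLDN5− readings as those of endocardial-enriched cells.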